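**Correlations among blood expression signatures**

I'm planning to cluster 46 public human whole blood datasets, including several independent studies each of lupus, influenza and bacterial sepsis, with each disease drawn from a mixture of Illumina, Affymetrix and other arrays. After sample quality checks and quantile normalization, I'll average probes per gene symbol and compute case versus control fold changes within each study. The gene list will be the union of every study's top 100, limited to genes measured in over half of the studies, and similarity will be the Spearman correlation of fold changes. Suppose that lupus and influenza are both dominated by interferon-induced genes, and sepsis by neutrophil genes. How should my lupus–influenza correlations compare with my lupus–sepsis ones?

Let's start with what an array sees, which is transcript abundance filtered through each probe's response. Could shared platforms create our similarities? Taking fold changes within studies cancels most fixed probe effects, and ranking removes much of the difference in dynamic range. Some probe disagreement remains, but to reverse our comparison it would have to rival strong, multigene responses and line up with disease. Each disease spans platforms, so that is unlikely. If there were no shared biology, we would see cross-platform lupus–influenza correlations near zero.

Whole blood signals also respond to cell composition. All three illnesses can lower the lymphocyte share, and lupus can carry a neutrophil signature. Because Spearman uses ranks across the whole panel, these broad changes count alongside the spectacular interferon genes. If composition were all that we were measuring, lupus might resemble sepsis as much as influenza. Here, though, the dominant interferon response should place a few hundred genes high in both lupus and influenza, while sepsis puts a different set on top. Shared composition should narrow the gap, but probably won't close it.

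We should therefore expect lupus–influenza correlations to be generally higher than lupus–sepsis correlations, with the latter probably still positive. Lupus and influenza should tend to cluster together, although individual study pairs may overlap. Seeing the same ordering among cross-platform pairs would confirm that array type is not responsible.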